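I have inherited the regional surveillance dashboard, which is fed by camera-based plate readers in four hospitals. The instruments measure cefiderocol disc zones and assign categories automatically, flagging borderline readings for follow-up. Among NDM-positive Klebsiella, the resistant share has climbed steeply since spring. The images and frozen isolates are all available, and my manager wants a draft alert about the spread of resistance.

An alert written today could announce resistance that many of these isolates do not have. A camera measures the zone precisely, but it is still a disc test. In NDM producers, even zones below the area of technical uncertainty can be falsely resistant, and our software never flags those. A change of agar or disc supplier might also move the curve.

I need to retrieve every isolate with a resistant or uncertain reading, from both before and after spring. Each goes into microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth at 5 × 10⁵ CFU/mL, in air at 35 ± 1°C for 18 ± 2 hours. An MIC of 2 mg/L or less is susceptible, subject to the current table.

For each period, I will add the clearly disc-susceptible isolates to those susceptible by MIC and divide by all tested. Evidence on the size of the error is narrow, so I will tabulate discordance by hospital and have the reference laboratory check some mismatches. Meanwhile, I will label the dashboard's susceptibility figures as provisional lower estimates.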